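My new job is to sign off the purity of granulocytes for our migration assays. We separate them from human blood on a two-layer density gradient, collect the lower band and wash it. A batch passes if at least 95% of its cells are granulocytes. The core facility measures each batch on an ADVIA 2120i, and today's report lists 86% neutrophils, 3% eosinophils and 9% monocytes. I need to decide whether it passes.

The detail that matters is that the 2120i builds its differential from peroxidase staining, and these cells have just come off a gradient. Separation makes neutrophils release myeloperoxidase, so some can fall into the monocyte gate. That 9% could be largely neutrophils, and I might throw away a good batch. Spinning it through another gradient could simply provoke more release.

I will take the cell concentration from the baso channel, whose nuclear measurements are unaffected. For purity, I will stain a cytospin and divide granulocytes by all leukocytes counted. If the result is near 95%, I will use flow cytometry with lineage markers for better precision. The donor's whole-blood percentages are no help, because the gradient deliberately changes the mixture.

There is no established error rate that I could subtract, so I will check this instrument's plots against fresh blood. A leftward neutrophil shift with a stable baso pattern would indicate degranulation. The baso polymorphonuclear fraction should also roughly equal my neutrophils plus eosinophils. The independent count will decide the batch.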